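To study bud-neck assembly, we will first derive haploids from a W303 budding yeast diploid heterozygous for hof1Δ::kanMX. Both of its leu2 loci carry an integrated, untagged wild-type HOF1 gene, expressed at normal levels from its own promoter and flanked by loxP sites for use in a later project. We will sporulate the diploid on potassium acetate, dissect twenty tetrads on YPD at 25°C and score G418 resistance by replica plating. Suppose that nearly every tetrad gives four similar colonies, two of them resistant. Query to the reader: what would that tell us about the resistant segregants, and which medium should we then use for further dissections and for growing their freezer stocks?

Start by counting the working copies of HOF1 that each spore receives. The diploid has three, one at the native locus and one at each leu2 locus. A spore inherits one copy of every chromosome, so it gets an integrated HOF1 whichever leu2 it receives, and crossing over cannot change that. Twenty tetrads give eighty spores, about forty with the deletion and essentially none without a working gene.

Two resistant colonies per tetrad is therefore just what a single heterozygous kanMX marker should produce. Their normal size also makes sense, because the integrated gene supplies untagged protein in the usual amount. Protein carried over from the diploid might help a spore through its first few divisions, but a colony takes about twenty doublings, which dilutes that supply a millionfold. The lasting growth is readily explained by the gene each cell carries.

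Could that gene be lost? Efficient excision between loxP sites needs Cre recombinase, and none has been introduced. The sites are only 34 base pairs long, so the yeast's own recombination will join them very rarely, and such cells would have no growth advantage. Cells truly lacking Hof1 can have trouble dividing, which could favour suppressor mutations and make growth conditions matter. These segregants face no such pressure, so a gentler medium would have nothing to protect them from. Nor is G418 needed to maintain a deletion that is already fixed in a haploid chromosome.

The resistant segregants carry hof1Δ at the native locus but are complemented by HOF1 at leu2, so their healthy growth says nothing about cells lacking Hof1. This follows from the genotype, and I am very confident of it. Keep using YPD at 25°C, both for further dissections and for growing the cultures you freeze.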